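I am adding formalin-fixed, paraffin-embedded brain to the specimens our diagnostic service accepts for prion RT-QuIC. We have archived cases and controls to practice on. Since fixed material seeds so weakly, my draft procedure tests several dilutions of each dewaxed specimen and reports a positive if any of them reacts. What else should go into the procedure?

Replace the any-dilution rule, because each extra dilution gives a negative another chance to react. With dewaxed tissue at 10⁻² and 10⁻³, false signal is a greater concern than inhibition, although not every laboratory encounters it. Write in these requirements instead.

1. Every block gets a new blade for defacing and another for sampling.
2. Validation covers 10⁻² to 10⁻⁸, with weak positives included and dozens of negatives matched for processing and formic acid. Reactive negatives are cleanly recut and retested before settings are chosen.
3. Reporting uses only the dilution that separates the groups best. Try 10⁻⁴ tissue first, made by diluting 10% homogenate 1:1,000. Support for that value is limited, so check your final settings on independent specimens.
4. A positive shows at least two of four wells rising, with averaged maxima over five standard deviations above the negative mean.
5. One rising well triggers four more, with all eight read together. Questionable specimens are also recut, since repetition may clear random reactions yet reproduce microtome carry-over.
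6. Reactivity limited to concentrated loadings requires confirmation, such as immunohistochemistry.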